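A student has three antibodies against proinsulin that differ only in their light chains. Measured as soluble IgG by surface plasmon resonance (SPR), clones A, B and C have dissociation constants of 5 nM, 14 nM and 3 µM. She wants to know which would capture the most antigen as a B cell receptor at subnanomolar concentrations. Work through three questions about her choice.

The usual approach inserts each KD into occupancy = concentration/(concentration + KD) and picks A. It assumes that soluble affinity carries over to the membrane, which can fail even for monomeric antigen at matched receptor density.

**1. What can she conclude already?**

C is probably weakest, since its disadvantage is hundreds of times over. The roughly threefold gap between A and B settles nothing.

**2. What should she measure?**

She should express all three, plus a nonbinder, on B cells and compare cells with equal anti-immunoglobulin Fab staining. She titrates singly biotinylated proinsulin from physiological levels to saturation, then repeats with unlabeled antigen and a noncompeting detector after quick, uniform washes. Background-corrected signal divided by its plateau gives occupancy. Finally, she chases labeled antigen with excess unlabeled antigen, fits background + amplitude × exp(−koff × t), and calculates half-life as 0.693/koff.

**3. What if the cells favor B?**

She should choose B if it has higher occupancy at physiological concentration, supported by longer retention. She should not infer that membranes always strengthen binding, because such reversals are sparsely documented and unexplained.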